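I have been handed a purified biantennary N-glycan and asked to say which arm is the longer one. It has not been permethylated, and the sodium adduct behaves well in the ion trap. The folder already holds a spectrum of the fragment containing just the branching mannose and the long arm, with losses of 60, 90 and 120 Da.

Before reading those intensities, I need to know which cleavage came last. A 1→6 linkage gives roughly 5:3.5:1 if the core went last, but roughly 4:6:1 if the 3-arm did. A tallest peak at the 90 Da loss could thus come from a pure 6-arm isomer, so it alone proves neither 1→3 nor a mixture. For 1→3, I will require five times each other loss. I will then reverse the order from the intact glycan and look for the switch. Since these numbers are empirical, I will also run a standard.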